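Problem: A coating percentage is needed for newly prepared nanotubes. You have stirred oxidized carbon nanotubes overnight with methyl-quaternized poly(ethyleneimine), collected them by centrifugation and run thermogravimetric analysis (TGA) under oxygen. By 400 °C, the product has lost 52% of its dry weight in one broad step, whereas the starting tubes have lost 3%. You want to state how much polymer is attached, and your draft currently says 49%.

Measure the attached polymer by nitrogen balance, and take the 49% out of the draft. That subtraction assumes that the tubes are as stable inside the coating as they are alone. Under oxygen, they appear to burn along with this kind of polymer, so the broad step can include a good deal of nanotube carbon. The estimate could be two or three times the real content. Even adding a neat-polymer run cannot repair it, as neither reference contains tubes in contact with polymer.

To fix the problem, proceed as follows.

1. Rinse away free polymer and nitrogen-bearing reagents or solvents, and dry to constant weight.
2. Obtain replicate CHN analyses of the product, the starting oxidized tubes and the dry quaternized polymer. Ordinary poly(ethyleneimine) is an unsuitable reference, because the added methyl groups and counterions greatly change the nitrogen fraction.
3. Make sure that the product's rise in nitrogen clearly exceeds the spread between replicates.
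4. Enter the nitrogen mass percentages into polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes).
5. Subtract the answer from 100 to get the nanotube percentage.

To check the diagnosis, add the bare tubes' small loss to the calculated polymer content. If the total falls well short of 52%, the tubes probably burned early. You can also assay the supernatant and rinses, since polymer added minus polymer recovered should match the bound amount. These checks are worthwhile because the explanation is indirect and rests on a narrow range of materials.

The calculation presumes that attached and neat polymer share one composition. It needs a coating that contains nitrogen and works best on tubes that contain little. TGA in inert gas with a char correction is a possible alternative once validated. If the oxygen curves are all you can get, report the 52% loss as qualitative evidence of coating and give no composition.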